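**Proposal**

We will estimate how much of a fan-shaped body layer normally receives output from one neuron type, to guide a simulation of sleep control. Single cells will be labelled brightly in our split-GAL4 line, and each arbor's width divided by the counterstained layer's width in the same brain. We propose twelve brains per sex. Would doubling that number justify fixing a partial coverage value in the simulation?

**Review**

Readers may query shrinkage during mounting, but a ratio taken within each brain cancels uniform shrinkage.

My concern is that the replicates all depend on one tool that is active in the living subject. Whenever such a tool disturbs its target, replication narrows the error bars around the disturbed value. Bacterial physiologists meet this when unlabelled metal, added to follow an isotope's export, overloads the cells and slows the very loss being timed.

Here the shared exposure is the driver. A split-GAL4 line can apparently produce truncated arbors, although the evidence is qualitative and the suspected toxicity is untested. If this line does so, forty-eight brains would understate coverage as surely as twenty-four, and the simulation would deprive some downstream cells of input that they really receive.

I would spend the additional brains differently. Compare established cell types in this line with their counterparts in other lines, looking for shortening across several types. Then examine the target with a second driver, ideally built from two different hemidrivers, under the same reporter and protocol. Report the number of lines beside the number of cells. Fix a partial value only if the second driver reproduces it. Without that confirmation, describe it as specific to this line, and simulate both partial and complete coverage.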